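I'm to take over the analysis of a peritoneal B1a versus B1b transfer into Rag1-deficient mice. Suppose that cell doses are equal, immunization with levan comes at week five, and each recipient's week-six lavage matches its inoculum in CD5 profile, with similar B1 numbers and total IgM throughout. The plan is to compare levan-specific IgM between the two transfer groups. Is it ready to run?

These groups carry names given six weeks before the readout, and grafts can change in that time. The danger is that one comes to contain the other's cell type. B1a recipients can acquire B1b cells and respond just as strongly as B1b recipients, hiding a real difference. It isn't a consistent finding across labs, which is why composition should be checked mouse by mouse.

But the distortion requires mixing, and on these terms every lavage still matches what was injected. The labels describe the endpoint populations, and engraftment is comparable.

So I can run the plan as written. I'll plot each animal's specific IgM, compare log titers between groups, and report the difference with its confidence interval. Recipients that retain their sorted phenotype can be compared directly.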